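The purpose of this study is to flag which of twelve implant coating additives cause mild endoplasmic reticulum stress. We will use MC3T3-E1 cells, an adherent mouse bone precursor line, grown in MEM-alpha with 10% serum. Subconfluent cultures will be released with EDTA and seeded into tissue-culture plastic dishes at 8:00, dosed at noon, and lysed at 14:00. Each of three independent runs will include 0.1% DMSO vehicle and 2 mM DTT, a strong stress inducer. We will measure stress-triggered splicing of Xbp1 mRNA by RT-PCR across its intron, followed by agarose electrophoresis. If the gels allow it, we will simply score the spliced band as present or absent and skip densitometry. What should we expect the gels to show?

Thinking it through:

Splicing removes 26 nucleotides from Xbp1 mRNA, so a short amplicon on a high-percentage gel should give two separable bands. DTT prevents disulphide formation within minutes, and two hours at 2 mM should shift most of the product into the lower band. That confirms the assay can see severe stress, but scoring by presence also needs the vehicle lane to be empty.

DMSO at 0.1% is unlikely to fill that lane, since it is well below the concentrations that usually disturb cells. Spliced and unspliced strands can also pair into a slower hybrid band, but this forms only when spliced product already exists, so it complicates measurement without creating false positives.

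The state of the cells matters more. At dosing they will be only four hours past EDTA release, and at lysis only six. They will have lost their attachments, experienced calcium withdrawal and met fresh serum, and will still be spreading and rebuilding matrix. These cells secrete collagen and can splice some Xbp1 even at rest, and recovery from replating could raise that level. Because PCR amplifies both forms with the same primers, even a modest spliced fraction can give a visible band. The vehicle shares this handling, but a yes-or-no score discards the comparison: if vehicle were 10% spliced and an additive 25%, both would simply read as present. Coating additives might also alter attachment, changing the background for reasons other than direct stress.

Our forecast, then, is strong splicing with DTT and a substantial risk of a spliced band in every other lane, vehicle included, with mild inducers differing only in intensity. I think that is more likely than a clean negative control, although I am less sure how much replating will contribute. We should seed the day before dosing and keep the densitometry, comparing each additive's spliced fraction with its same-run vehicle and counting any hybrid band as half of each form. Presence alone is unlikely to sort these twelve additives.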